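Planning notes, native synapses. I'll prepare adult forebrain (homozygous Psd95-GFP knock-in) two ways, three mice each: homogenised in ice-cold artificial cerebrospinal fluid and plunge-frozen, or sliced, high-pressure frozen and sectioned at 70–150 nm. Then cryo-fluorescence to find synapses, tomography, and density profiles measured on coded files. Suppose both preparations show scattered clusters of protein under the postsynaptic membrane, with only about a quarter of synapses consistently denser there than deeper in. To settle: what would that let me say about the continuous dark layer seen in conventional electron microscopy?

Let's ask what makes the conventional layer dark. That tissue is fixed, dehydrated and stained with heavy metals, so contrast depends on stain binding and on what is extracted or aggregated. Our frozen material reports something much closer to native mass density. A scaffold can therefore be chemically distinctive, and stain strongly, without being denser than the crowded cytoplasm beside it.

Could we have destroyed the layer? Homogenisation can disturb cytoplasm, and sectioning causes compression, but these are different insults and we get the same answer from both. The scaffold is also robust enough to survive biochemical fractionation, and the ischaemia of dissection tends to thicken it. Loss in both preparations is unlikely.

We should also consider the tag, since every Psd95 copy carries it. It would have to abolish the layer in most synapses, yet the protein is expressed from its own locus and still concentrates at synapses, alongside other scaffolds such as Psd93, Shank and Homer. Even removing Psd95 doesn't generally abolish the conventional density. Subtle changes are possible, but wholesale loss is implausible, and conventional microscopy of this line would readily confirm that.

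So we can say that a continuous layer of higher protein density is not a general feature of these native, Psd95-positive synapses, which instead contain variable clusters. The uniform dark band probably owes much to fixation, dehydration and selective staining, together with overlap of clusters through the section. We can't say which processing step is responsible, or that there is no specialised postsynaptic scaffold.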